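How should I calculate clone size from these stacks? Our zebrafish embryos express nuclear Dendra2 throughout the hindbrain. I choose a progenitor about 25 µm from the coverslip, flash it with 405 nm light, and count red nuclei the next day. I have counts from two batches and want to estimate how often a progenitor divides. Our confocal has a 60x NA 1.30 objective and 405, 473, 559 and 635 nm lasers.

The number of divisions is the red count minus one only if you started with one red cell, and all its descendants survived and remain visible. Your flash converts Dendra2 throughout its light cone, even at low power, so nuclei above and below the target can pass for daughters. Keep existing counts only where a starting z-stack shows a single founder.

For new embryos, use primed conversion. Blue light creates a brief intermediate that red light converts, which confines marking to about 4–8 µm axially at NA 1.30 and depths of 20–50 µm. You need no beam-separating optics.

Set 473 nm to 2–4 µW and 635 nm to 1–2 mW at the sample. With both on simultaneously, scan a 4–5 µm circle inside the nucleus at about 2 µs per pixel for several seconds to a minute. If it looks dim under 559 nm, scan longer, since extra blue power bleaches it.

Confirm one red nucleus in side views before counting descendants. Evidence in living tissue is limited, so check that marked cells stay healthy.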